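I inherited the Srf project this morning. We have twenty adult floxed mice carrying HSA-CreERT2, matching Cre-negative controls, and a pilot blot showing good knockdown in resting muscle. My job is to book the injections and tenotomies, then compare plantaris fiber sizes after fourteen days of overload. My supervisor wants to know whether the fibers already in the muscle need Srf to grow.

Boosters are tempting, since fusion imports intact Srf. But activated satellite cells switch on HSA while differentiating, so boosters might delete Srf before they fuse, and I would blame fibers for their failure.

I'll inject on days −18 through −14, operate on day 0, and never redose. Unoperated muscle will confirm deletion, and in situ hybridization will show how much Srf returns inside fibers. If plenty does, normal growth is inconclusive. Reports of this progenitor deletion conflict, so I'll check sorted differentiating cells on day 5 and lengthen the washout if tamoxifen caused recombination.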